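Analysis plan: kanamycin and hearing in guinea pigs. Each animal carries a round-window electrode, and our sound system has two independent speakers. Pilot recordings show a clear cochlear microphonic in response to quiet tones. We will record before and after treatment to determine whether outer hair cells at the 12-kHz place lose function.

These potentials sum currents from many hair cells. Near a probe tone's peak, rapidly rotating phases largely cancel, so suppressing that region changes little. We will therefore pair a 12-kHz suppressor (55 dB SPL) with a 5.7-kHz probe (30 dB SPL), whose currents should add nearly in phase at the target. Our outcome is the complex residual at 5.7 kHz, CM(probe) − CM(probe + suppressor), assigned to the 12-kHz place. Chinchilla residuals lie roughly 8 dB below the probe-alone response with this spacing, versus 18 dB with neighboring tones. Guinea pigs may differ, so we will pilot both spacings.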